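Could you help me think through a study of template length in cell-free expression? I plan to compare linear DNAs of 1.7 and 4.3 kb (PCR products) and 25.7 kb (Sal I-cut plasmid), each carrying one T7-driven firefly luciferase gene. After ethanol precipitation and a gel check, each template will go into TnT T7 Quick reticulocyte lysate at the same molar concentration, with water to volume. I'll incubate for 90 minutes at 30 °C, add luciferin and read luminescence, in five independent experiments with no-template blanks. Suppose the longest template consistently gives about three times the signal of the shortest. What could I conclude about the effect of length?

Luminescence reports active luciferase, so it responds to anything affecting template survival, transcription or translation. At equal molarity, the 25.7 kb reaction contains about 15 times the DNA mass of the 1.7 kb reaction. Extra DNA can occupy inhibitory nucleic-acid-binding proteins or nucleases in a crude lysate, although it can also bind polymerase and magnesium. If length itself did nothing, such a carrier effect could plausibly still give a threefold gain. No-template blanks cannot reveal it, because they contain no gene to enhance.

Preparation also changes with length. The longest template is bacterial plasmid, whereas the others are PCR products, and precipitation does not guarantee removal of salts, primers or nucleotides. These can inhibit expression or inflate absorbance readings, leaving fewer short templates than intended.

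The supported conclusion is that this long-template preparation yields about three times more luciferase activity per nominal gene copy. The gain cannot yet be assigned to length. The deciding control is the 1.7 kb template topped up to the same total mass with promoterless DNA. Cutting the long plasmid outside the cassette and retaining all fragments would also hold source and mass constant. An advantage that survives mass matching and disappears on cutting would support a length effect.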